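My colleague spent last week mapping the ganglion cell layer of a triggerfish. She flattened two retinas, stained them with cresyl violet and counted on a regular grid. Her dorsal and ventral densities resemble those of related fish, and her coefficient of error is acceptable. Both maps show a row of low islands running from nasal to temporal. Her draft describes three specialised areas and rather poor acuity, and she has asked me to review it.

I would hold back both claims until she has examined the tissue between the islands. Triggerfish vitreous is thick and can stick most firmly along the central meridian. Cells beneath it take up little dye and go uncounted, so an unbroken streak can look like islands, with a peak only a half or a third of its true height.

Her checks cannot exclude this. The dorsal and ventral fields lie outside the affected strip, the coefficient of error measures only sampling precision, and two retinas dissected alike can share a fault.

She should compare cells in the gaps and peaks with peripheral cells under the same illumination. Dark, widely spaced cells indicate real low density. Washed-out fields are missing data, and a finer grid will not rescue them. If they touch the likely streak, she needs another retina, cleared thoroughly of vitreous without scraping the cell layer and confirmed as evenly stained before counting.

The maps alone cannot prove that vitreous is responsible. If the islands return in clean, uniformly stained preparations, she should report them.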